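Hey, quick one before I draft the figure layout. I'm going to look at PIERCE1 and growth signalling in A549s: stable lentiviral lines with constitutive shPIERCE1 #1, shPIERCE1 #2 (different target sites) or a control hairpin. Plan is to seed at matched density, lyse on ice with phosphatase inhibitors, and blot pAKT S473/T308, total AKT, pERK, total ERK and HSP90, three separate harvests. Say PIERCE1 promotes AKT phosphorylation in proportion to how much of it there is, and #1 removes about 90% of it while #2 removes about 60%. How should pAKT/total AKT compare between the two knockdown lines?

Each hairpin lowers PIERCE1 by directing cleavage of its mRNA, and in a stable line the protein and downstream signalling settle at a new steady state. Hairpins can also repress unintended transcripts, mostly through their seed sequences, but yours target different sites and are unlikely to share those effects. The control line goes through the same transduction and selection, so that is covered too. An artefact would have to lower pAKT in both lines and track knockdown depth, which is unlikely enough that I'd read the blots at face value.

So pAKT/total AKT should be lowest in #1, intermediate in #2 and highest in the control. If all AKT phosphorylation scales with PIERCE1, expect roughly 10% and 40% of control, a fourfold gap between the knockdowns. Any PIERCE1-independent baseline will narrow that gap but preserve the order. For example, if half the signal is independent, you'd get about 55% and 70%.

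I'd run the lanes as control, #2, #1, and plot S473 and T308 separately, showing all three harvests.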